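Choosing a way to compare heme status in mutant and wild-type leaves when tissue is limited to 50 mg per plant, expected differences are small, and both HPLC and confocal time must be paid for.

I would use HPLC on acid acetone extracts. Fifty milligrams of fresh leaf is normally enough, and it is easier to make precise than imaging. It measures total noncovalently bound heme, so it can miss a change confined to the small labile pool.

Harvest leaves of matched developmental stage at the same time of day, weigh them and grind them frozen. Under dim light, wash out chlorophyll with cold, slightly ammoniacal 90% acetone, then extract the pellet twice with about 200 µL of 80% acetone containing 2 to 4% concentrated HCl. Run on C18, detecting near 400 nm against hemin standards.

First check spike recovery and repeatability on spare wild type, then spend your money on separate plants rather than repeat injections. With a 10% coefficient of variation, you need about eight plants per genotype to detect a 15% difference, or seventeen for 10%. Randomize extraction order and include a pooled sample in every batch. Save the washes for chlorophyll measurement, since a pale mutant may have less heme simply because it has fewer thylakoids.

If HPLC is too expensive, apo-horseradish peroxidase reconstitution is very sensitive and needs only a plate reader, though you should test two dilutions for interference. Pay for confocal time only if your question concerns labile heme or a particular compartment and you already have a validated sensor.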